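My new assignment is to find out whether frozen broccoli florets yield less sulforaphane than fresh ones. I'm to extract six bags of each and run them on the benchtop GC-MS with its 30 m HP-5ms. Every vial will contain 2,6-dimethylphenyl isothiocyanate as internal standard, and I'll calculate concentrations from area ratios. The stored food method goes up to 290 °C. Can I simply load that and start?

Sulforaphane can decompose while it is still traveling through a GC column. The oven's heat makes 3-butenyl isothiocyanate from it, leaving less signal and a spread-out hump before the peak, even with the inlet and transfer line turned down. This is known for standards on one 60 m setup. The size of the loss on my shorter column isn't established, and cleanliness might affect it.

My starting method is therefore 60 °C for 1 minute, 10 °C/min to 150 °C, then 14 minutes there, extended as needed until sulforaphane is fully out. I'll pair that with a 225 °C inlet, split 20:1.

The stored ramp would have to earn its place. I'd inject a working-strength standard with internal standard in triplicate under each oven program, with everything else identical, and inspect m/z 113. If the hold removes a hump or lifts the area ratio, it stays. The ramp passes only with no hump in either program and ratios matching within repeatability. Until then, fresh and frozen both get the 150 °C hold.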